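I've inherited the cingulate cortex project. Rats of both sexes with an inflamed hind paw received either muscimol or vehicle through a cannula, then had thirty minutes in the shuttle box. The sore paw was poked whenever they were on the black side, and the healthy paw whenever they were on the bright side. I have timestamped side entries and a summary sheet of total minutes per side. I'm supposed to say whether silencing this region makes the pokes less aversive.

Confirm that vehicle rats of each sex move toward the bright side before judging muscimol. I'll take each rat's bright-side percentage in the final five minutes, subtract its opening five, and inspect the mean, confidence interval and number rising within each sex. The summary sheet could hide a sex that never learned, leaving muscimol nothing to abolish. That can happen in female mice, though the evidence is slim and my rats may differ. Any sex whose controls don't rise gets reported as inconclusive, and I'll combine them only if both rise and behave alike.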